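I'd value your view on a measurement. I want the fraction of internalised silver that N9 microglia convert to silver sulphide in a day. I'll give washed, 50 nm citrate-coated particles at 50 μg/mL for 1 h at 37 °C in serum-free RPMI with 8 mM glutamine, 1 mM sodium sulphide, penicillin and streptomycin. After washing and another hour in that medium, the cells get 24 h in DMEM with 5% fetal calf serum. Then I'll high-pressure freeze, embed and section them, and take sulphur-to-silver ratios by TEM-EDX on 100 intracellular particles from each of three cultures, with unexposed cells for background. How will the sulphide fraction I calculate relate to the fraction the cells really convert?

I need the particles to enter the cells as metallic silver if all their later sulphide is to count as cellular work. Ordinary RPMI contains chloride and cystine, but I would expect only modest surface changes from those in an hour. This medium, however, also contains 1 mM sodium sulphide. Silver at 50 μg/mL is about 0.46 mM, and making Ag₂S requires only 0.23 mM sulphide, so there is roughly a fourfold excess.

Some sulphide will oxidise or escape as H₂S, but in oxygenated medium at these concentrations it attacks nanosilver over minutes to hours, and citrate offers little protection. I would expect substantial, possibly extensive, conversion before or during uptake. The second hour supplies more sulphide, which can cross membranes as H₂S and reach particles already inside.

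Would the background cancel this? Unexposed cells account for cellular sulphur, but contain no particles to collect sulphur from the medium, so it wouldn't. EDX cannot tell where or when the Ag₂S formed. Protein thiols gathered around the particles also escape that subtraction, though a surface layer on a 50 nm particle should add only a few percentage points of apparent conversion. That is minor beside the added sulphide.

Your calculated fraction, twice the atomic sulphur-to-silver ratio, will therefore probably overestimate cellular conversion substantially, and could be high even if the cells convert almost nothing. I would omit sodium sulphide from both incubations, freeze a baseline sample immediately after uptake and washing, and run particles through the same media without cells. I would then report the increase over baseline, weighted by each particle's silver content, and confirm Ag₂S by diffraction or lattice spacing. As planned, the measurement gives total sulphidation from medium and cells together, with no way to separate their shares.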